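At first glance I would have taken a variety's consistently high pollen viability as real. But the automated method counts stained particles, and some varieties carry blobs, probably extruded cytoplasm, that register as living grains. Repeating the count repeats the error. A minimum size just below that of viable grains removes them.

What I take from this is that a category defined by form will admit strangers, however reproducible the count.

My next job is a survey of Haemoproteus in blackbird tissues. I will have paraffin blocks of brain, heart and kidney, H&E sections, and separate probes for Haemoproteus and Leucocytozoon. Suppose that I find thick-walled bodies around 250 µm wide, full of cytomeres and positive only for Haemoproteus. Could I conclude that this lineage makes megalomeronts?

I would be going from form to identity, just as the pollen software does, and anything else with that form would be swept in. The megalomeront is my grain. My blob might be a vessel full of small meronts, since Leucocytozoon can produce just that imitation in owls. I don't know that Haemoproteus does, but if so I would credit the lineage with a stage that I hadn't seen. The probe can't distinguish stages, and the pollen's size rule won't separate equally large objects.

Nor can I rely on finding a giant host nucleus, because Haemoproteus megalomeronts lack one. I must ask whether the wall is a vessel's. I'll stain adjacent sections for smooth muscle actin, checking that normal vessels label, and search serial levels for lining cells, erythrocytes within an intact wall, and branches. A cluster should show several of these along with actin. If the signs conflict, I'll write "stage undetermined".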